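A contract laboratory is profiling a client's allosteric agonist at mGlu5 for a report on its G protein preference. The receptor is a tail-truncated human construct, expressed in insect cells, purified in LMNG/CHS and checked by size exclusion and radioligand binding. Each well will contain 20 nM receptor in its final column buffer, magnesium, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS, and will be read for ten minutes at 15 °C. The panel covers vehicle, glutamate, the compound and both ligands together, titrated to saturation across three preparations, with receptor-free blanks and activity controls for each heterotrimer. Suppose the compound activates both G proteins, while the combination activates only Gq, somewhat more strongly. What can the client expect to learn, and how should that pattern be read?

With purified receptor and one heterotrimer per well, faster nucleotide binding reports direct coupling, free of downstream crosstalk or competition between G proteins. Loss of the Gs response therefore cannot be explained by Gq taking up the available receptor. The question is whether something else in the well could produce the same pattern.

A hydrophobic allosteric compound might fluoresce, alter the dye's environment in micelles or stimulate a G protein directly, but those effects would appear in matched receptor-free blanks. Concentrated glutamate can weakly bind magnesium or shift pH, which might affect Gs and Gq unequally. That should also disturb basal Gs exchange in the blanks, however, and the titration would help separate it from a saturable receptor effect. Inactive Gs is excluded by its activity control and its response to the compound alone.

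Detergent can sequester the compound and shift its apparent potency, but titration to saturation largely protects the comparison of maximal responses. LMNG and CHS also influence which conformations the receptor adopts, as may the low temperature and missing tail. Does sharing a condition mean that its effect cancels? It does so only if it affects each treatment alike, and here the ligands are supposed to stabilize different conformations. Detergent could distort the doubly occupied receptor more than the receptor carrying the compound alone, removing a Gs response that would survive in a membrane. Gq activation need not suffer, since the two partners may have different structural requirements. The contrast itself could therefore depend on the micelle, however well it replicates.

The panel should be repeated in lipid bicelles before any preference is assigned to the ligand pair. Keeping the construct and temperature unchanged, and measuring against ligand-free wells in each environment, will isolate the effect of the surroundings. If the combination activates Gs in lipid, the report should call the loss environment-dependent. If the selective loss persists, ligand-directed preference becomes a much stronger reading. The detergent data alone give the client an observation in LMNG/CHS that could have either explanation.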